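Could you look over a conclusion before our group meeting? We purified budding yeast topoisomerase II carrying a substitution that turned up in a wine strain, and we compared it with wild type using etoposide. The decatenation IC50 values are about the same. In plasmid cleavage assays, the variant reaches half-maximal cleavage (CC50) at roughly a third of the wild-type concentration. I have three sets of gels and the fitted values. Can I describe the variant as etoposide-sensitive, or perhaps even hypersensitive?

Neither description is justified yet. CC50 is measured against each enzyme's own maximum, so a variant that breaks hardly any DNA can reach its halfway point early. Etoposide can also block decatenation while trapping few complexes. A resistant enzyme could therefore give both of your results.

1. Confirm that enzyme and DNA concentrations matched, drug-free activities were comparable, and both titrations saturated.
2. Requantify linear plasmid as a percentage of input DNA, scoring nicked plasmid separately. Do not rescale the curves.
3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is etoposide concentration, h is the Hill slope, and baseline is that enzyme's drug-free cleavage.
4. Compare net maximal cleavage by calculating A(variant)/A(wild type) for each gel set, and report the mean and spread.

Write "sensitive" only if plateau and potency are both preserved. A drop of about fivefold or more supports biochemical resistance, while smaller losses are partial responses. That guide comes from a few bacterial enzymes and is unvalidated, so check it in yeast strains differing only at this residue.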